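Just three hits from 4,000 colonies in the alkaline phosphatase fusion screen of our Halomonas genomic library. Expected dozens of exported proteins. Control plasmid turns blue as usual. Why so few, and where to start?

I'd first suspect too few productive fusions. Only one random insert junction in six has the right orientation and frame, and it must also fall in an expressed gene, downstream of an export signal. Even a good library may give under 1% positives, so empty vectors or silent promoters could easily leave you with three.

Start with colony PCR on 24 random white colonies, and sequence about ten inserts plus your three hits.

1. If many are empty or tiny, rebuild with dephosphorylated vector and size-selected DNA.
2. If inserts look good and the vector relies on their promoters, expression may be limiting, particularly in E. coli. Use a vector with a moderate inducible promoter, or screen in Halomonas after checking its phosphatase background.
3. If inserts repeat or junctions are biased, use sheared fragments of about 0.5 to 1.5 kb, or vectors in all three frames. Avoid amplifying in liquid, which loses toxic fusions.
4. Weak positives may be hiding among the whites. Replate at a few hundred per plate on fresh BCIP at 40 to 90 µg/ml, then recheck after two days in the fridge. Strong control colour doesn't establish sensitivity.

If the library is sound and the hits carry signal peptides or membrane segments, just screen 40,000 to 50,000 colonies, which should give 30 or so at your present rate.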